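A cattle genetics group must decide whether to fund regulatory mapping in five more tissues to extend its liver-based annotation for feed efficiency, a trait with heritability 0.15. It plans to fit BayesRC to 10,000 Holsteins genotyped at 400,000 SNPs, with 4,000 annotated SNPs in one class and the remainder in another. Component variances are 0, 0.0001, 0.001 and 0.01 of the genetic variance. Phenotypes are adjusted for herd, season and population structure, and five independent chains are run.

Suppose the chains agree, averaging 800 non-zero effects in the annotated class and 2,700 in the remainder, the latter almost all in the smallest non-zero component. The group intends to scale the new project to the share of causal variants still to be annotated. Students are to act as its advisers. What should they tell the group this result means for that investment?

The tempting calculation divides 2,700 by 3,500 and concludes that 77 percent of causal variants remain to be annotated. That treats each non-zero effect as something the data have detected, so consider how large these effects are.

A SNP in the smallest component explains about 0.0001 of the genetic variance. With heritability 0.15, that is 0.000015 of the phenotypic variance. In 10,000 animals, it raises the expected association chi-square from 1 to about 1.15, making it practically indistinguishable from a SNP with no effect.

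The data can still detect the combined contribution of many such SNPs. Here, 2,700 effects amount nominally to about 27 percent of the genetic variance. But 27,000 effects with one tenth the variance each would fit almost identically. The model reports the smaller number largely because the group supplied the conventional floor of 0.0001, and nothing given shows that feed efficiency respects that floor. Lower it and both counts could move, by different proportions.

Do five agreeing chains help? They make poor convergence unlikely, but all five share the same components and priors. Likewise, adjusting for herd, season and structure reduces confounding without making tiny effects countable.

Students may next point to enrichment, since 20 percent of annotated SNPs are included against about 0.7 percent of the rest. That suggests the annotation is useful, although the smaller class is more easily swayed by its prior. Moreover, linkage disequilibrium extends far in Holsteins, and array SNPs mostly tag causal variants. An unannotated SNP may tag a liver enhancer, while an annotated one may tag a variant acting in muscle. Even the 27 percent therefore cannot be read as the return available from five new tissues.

Indeed, could the true return be zero? Effects this faint cannot be pinned to one SNP within a shared haplotype, and the remainder offers 396,000 possible stand-ins. Even with a lower inclusion probability for each, those stand-ins could collectively absorb thousands of small effects that belong to annotated SNPs. There is thus a real risk that a perfect annotation would give much the same split, with all five chains agreeing on it.

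The size of that leakage can be checked for the cost of some computing. We should ask the group to generate replicate phenotypes from these same Holstein genotypes at heritability 0.15, with the share of causal variants outside the annotation ranging from none to most, and to analyse each exactly as planned. If having none outside still gives roughly 2,700 small effects in the remainder, the counts are no evidence of missed biology, though they would not prove the annotation complete. Until that comparison is made, the result should neither justify the five tissues nor set their budget.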